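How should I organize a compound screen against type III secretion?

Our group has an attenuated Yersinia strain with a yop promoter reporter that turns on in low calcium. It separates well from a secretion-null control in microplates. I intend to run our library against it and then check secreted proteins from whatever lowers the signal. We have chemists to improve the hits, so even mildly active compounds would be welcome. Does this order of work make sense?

For your goal, measure secretion on the whole library first. Blocking secretion lowers the reporter indirectly, through feedback that appears to need about 70% inhibition or more. A compound that cuts secretion by 30–50% can leave it unchanged, so a looser cutoff is unlikely to help. qPCR has the same weakness, and rescue of low-calcium growth arrest is an unproven backup.

1. Titrate known inhibitors, including a partial one, and plot each readout against secretion on gels. Separation from a null mutant proves only that you can detect a complete block. The feedback threshold rests on few compounds, so if your reporter does track partial inhibition, you can keep it.

2. Otherwise, screen everything with a YopM–β-lactamase fusion. Pregrow in low calcium at 26 °C, dispense 25 µl into 384-well plates, add compounds at about 50 µM, and incubate for two hours at 37 °C. Centrifuge, mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read absorbance (A) at 490 nm after 30 minutes.

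3. Calculate inhibition as 1 − (A_compound − A_null)/(A_vehicle − A_null), accounting for cell density. Set the cutoff from replicate noise, aiming to detect about 30%. Keep reproducible hits even if the promoter reporter ignores them.

4. Rule out toxicity and β-lactamase inhibition. Confirm on gels of native effectors and translocators, which may respond differently.

5. Classify hits with your reporter. Retest those that lower it in high calcium at 37 °C, where secretion feedback is off, including an lcrF deletion to show that the signal can fall further. A drop only in low calcium suggests feedback. A drop in both suggests an expression effect, so check unrelated genes and virulence plasmid copy number.

6. Test translocation into host cells, watching for toxicity. Finding compounds that block only translocation would require a cell-based primary screen.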